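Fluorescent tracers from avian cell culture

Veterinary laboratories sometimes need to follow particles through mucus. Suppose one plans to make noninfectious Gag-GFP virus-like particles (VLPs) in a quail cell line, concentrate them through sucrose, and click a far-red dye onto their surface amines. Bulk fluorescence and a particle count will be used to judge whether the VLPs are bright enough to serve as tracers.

Those measurements give only an average over all particles, including co-purified extracellular vesicles. In human-cell Gag preparations labelled this way, the vesicle minority takes most of the dye and few VLPs are detectably labelled. The distribution in quail material should be considered unknown until measured.

Count non-green particles as vesicles, and label an equal concentration from mock-transfected cultures. Divide each preparation's dye by its vesicle count; similar values mean vesicles can explain the signal. Then image both colours at super-resolution, and accept as labelled VLPs only the green particles that also show dye.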